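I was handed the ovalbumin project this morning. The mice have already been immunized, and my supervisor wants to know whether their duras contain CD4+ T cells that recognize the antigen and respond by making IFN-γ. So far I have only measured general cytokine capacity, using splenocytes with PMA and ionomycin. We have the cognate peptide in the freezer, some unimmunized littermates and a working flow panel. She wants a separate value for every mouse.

My instinct is to make a suspension and add peptide. With dura, though, stimulating digested cells is reported to give substantially worse viability. My responders will be a small share of an already small population, so I will give the peptide to the whole tissue and digest afterwards.

I will start by perfusing the mice so that circulating cells do not count as dural ones. Then I will lift each dura from its skullcap in ice-cold PBS without cutting it up.

Each goes into RPMI with 10% serum, 10 mM HEPES, about 1 µg/mL peptide and brefeldin A at the supplier's working concentration, for 4 hours at 37°C in 5% CO₂. The peptide replaces PMA and ionomycin. To establish specificity, I need immunized duras without peptide and littermate duras with it.

Only then do the enzymes come in. I will digest for 30 minutes at 37°C in 1 mL RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. I will keep brefeldin A present, since secretion can resume without it, and spin down the culture medium to add back any stray cells. Neither precaution has been tested, but both are cheap.

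Next I will vortex, pipette hard, pass everything through a 70 µm filter, wash twice in cold PBS and load a V-bottom plate. Viability and surface stains come first, followed by fixation, permeabilization and the IFN-γ antibody.

I should report cell counts beside percentages. By √(p(1−p)/n), a fraction of 0.05 among 200 cells would carry a standard error of about 1.5 percentage points.

The case for this order is only one laboratory's qualitative observation, and the concentrations are not proven optima. Before harvest day, I will run a few matched duras each way with identical reagents, comparing viability, signal above an intact dura given only brefeldin A, and absolute live CD4+ counts. I need those counts because the dye cannot see cells that have disintegrated.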